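Dear student,

How much does a label tell you about a stock? Virologists compare a mutant with its repaired partner, believing that a single gene separates them. Yet each can have collected other mutations during its time in the laboratory. Checking only the edited gene misses these, and repeating the assay faithfully repeats their effects.

Protein chemists meet a related difficulty when they use E. coli as a supposedly neutral factory. Its product can already carry phosphate, probably added by bacterial enzymes, which is then mistaken for the result of a later test reaction. In each case the starting material has contributed something, and the experiment is held responsible. Keep that in mind as we turn to your flies.

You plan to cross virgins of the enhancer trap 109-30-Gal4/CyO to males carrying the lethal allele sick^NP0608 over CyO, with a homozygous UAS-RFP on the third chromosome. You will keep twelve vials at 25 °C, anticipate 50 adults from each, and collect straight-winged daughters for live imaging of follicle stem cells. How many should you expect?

The textbook calculation gives 200 straight-winged flies, half of them female. It assumes that the driver is as neutral as the chemist's bacterium was supposed to be, and that the only relevant mutation is the named one, as the virologist believed. If the driver chromosome is defective in the same gene, your estimate will be far too high, and you may blame the food or the reporter.

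As it happens, 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement sick^NP0608. Regard it as a *sick* mutant chromosome, and expect essentially only curly adults. A rare survivor is possible, but more vials won't supply an experiment. For imaging, cross the driver to the reporter alone. For loss of function, drive *sick* RNAi, restricted by temperature-sensitive Gal80 or to marked clones, and keep the same driver in your controls.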